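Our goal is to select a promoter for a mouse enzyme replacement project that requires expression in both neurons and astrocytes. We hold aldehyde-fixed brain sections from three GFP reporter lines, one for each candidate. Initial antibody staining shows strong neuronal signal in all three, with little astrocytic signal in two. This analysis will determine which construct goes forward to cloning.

Most people would immediately discard the two neuronal-looking candidates. Yet fixation can hide astrocytic GFP from antibodies while neurons remain bright, so we could reject a suitable promoter. Before blocking, we will heat sections from every line in 0.1 M Tris with 50 mM glycine (pH 8.0, 80°C, 15 minutes). Because supporting evidence is slim, unheated neighbors will be stained and imaged identically, with nontransgenic controls under both conditions. If heating increases the GFP-positive proportion of astrocytes and controls remain dark, promoters will be ranked using heated sections only.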